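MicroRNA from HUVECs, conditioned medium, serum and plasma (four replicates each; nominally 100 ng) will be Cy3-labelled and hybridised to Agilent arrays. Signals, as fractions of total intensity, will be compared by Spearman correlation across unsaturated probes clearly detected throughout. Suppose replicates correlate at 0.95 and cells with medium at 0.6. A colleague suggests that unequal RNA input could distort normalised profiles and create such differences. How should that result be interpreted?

Your colleague is right that the inputs may be unequal. RNA from medium and blood fluids is hard to quantify, and 100 ng of cellular RNA is mostly ribosomal, so equal nominal mass does not mean equal microRNA. The question is whether that could reorder the probes.

A loading difference multiplies the signals by roughly the same factor, and dividing by total intensity applies another common factor. Neither changes their ranks, so neither changes Spearman's coefficient. Even a curved response leaves the ranks intact if the probes share it. To bring 0.95 down to 0.6, loading would have to make many probes overtake one another by substantial margins. That is most plausible near background or saturation, and you have excluded both. Remaining differences in probe response could swap close neighbours, but are very unlikely to cause that much reshuffling. Any loading variation among your replicates is also already reflected in their 0.95.

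A separate consideration is where the medium's RNA comes from. If it contains serum or tissue-derived supplements, these can contribute microRNAs that hybridise to human probes. That would be a real difference in composition, so it would leave the comparison valid, but it matters if you want to attribute the difference to secretion by the cells.

I would interpret the result as showing reproducible profiles that are moderately related but clearly different between cells and conditioned medium, among the microRNAs detected throughout. Unequal input is not a credible explanation for the gap, and you do not need to change the normalisation. Report it as a difference in relative microRNA abundance. If you later want to claim selective export, you would need an unconditioned medium control and evidence that differential stability does not account for it.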